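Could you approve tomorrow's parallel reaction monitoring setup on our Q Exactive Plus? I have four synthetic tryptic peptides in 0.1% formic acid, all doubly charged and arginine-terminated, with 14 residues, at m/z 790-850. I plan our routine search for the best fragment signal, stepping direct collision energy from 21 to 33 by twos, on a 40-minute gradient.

Your search leaves out the gentle settings, so I asked myself whether the best one could lie beneath it. A process that both makes and damages its product yields less when overdriven, and a search confined to that region never finds the peak.

That happens with short, doubly charged, arginine-terminated peptides near m/z 400-460. They usually do best at a direct energy of 10-12, about half the value converted from the customary normalized 27, probably because anything more breaks up useful fragments. Their series must start at the instrument's minimum of 10.

The trap needs an optimum below the range searched, however. Peptides of 14 residues at your m/z do best at about 25-28, and you have settings on both sides of that. Run the series as written, plot the fragment areas, and keep each peptide's best value.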